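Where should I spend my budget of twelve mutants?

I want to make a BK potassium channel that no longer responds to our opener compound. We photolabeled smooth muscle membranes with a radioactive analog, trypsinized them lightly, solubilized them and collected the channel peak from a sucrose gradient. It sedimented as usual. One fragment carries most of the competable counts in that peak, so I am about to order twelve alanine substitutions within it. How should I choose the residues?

Best answer: Confirm the region before ordering. A nicked channel can sediment normally after shedding a heavily labeled domain, so your mutants could miss the main contact. Evidence for this is slim, but you can check. Run every fraction and the pellet on gels, and identify competable bands by mass spectrometry, including apparent contaminants near the top. Rank channel fragments by competable counts summed across fractions, corrected for loading. Compare with an unfractionated digest of labeled, purified channel, where extra labeled bands suggest shedding. Then spread your mutations over the confirmed regions, which may share one pocket.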